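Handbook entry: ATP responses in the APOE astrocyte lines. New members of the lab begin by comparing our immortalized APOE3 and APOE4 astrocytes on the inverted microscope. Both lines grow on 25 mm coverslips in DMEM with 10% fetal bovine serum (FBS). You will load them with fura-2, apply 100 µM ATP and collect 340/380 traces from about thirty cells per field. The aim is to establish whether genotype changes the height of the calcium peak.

1. Wash, de-esterify for 20-30 minutes and record in HEPES-buffered DMEM with 10% FBS. Just 2-5 minutes in ordinary saline lifts APOE3 peaks to APOE4 height, erasing a roughly 2.5-fold difference.
2. Dilute ATP in that same medium, so that stimulation does not wash the serum away.
3. Give separate coverslips five serum-free minutes, because withdrawal is a treatment. Only APOE3 peaks should rise.
4. Confirm that five minutes back in serum reverses this, and repeat with another lot, because the evidence rests on one pair of lines.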